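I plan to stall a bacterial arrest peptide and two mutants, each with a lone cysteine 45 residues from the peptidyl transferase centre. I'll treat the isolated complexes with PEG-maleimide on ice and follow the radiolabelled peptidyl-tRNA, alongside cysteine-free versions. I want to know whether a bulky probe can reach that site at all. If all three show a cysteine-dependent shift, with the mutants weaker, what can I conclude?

Most people would worry about cysteines on ribosomal proteins, but those proteins aren't radioactive and won't appear in your image.

More interesting is that you have unequal signals from different constructs. A signal that partly reflects each sample's own maximum misleads when its size is used to rank them. With nascent chains, even exposed cysteines plateau at different levels, so an extended chain can label less and pass for the more compact one.

Your question, however, involves no ranking. Your mutants may well have lower plateaus, but a low plateau can't create a cysteine-dependent band. You could conclude that PEG-maleimide reaches the site in at least some complexes of all three constructs. Run the single position as planned, and report it as accessible.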